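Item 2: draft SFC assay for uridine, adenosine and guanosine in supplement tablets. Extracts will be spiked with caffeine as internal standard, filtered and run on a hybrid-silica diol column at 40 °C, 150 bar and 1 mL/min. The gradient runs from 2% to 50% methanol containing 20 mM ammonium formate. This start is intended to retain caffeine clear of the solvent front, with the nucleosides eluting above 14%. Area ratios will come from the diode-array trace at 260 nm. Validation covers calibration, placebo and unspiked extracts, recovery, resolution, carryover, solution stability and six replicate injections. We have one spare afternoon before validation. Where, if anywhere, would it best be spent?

Caffeine will leave the column in carbon dioxide containing little methanol, while the nucleosides emerge with considerably more methanol and ammonium formate. Standard and analytes therefore reach the detector in different surroundings. Can the area ratio feel that?

With a mass spectrometer it might, because transfer after decompression and ionisation both depend on modifier flow. Here the diode-array cell sits upstream of the back-pressure regulator, where the compounds remain dissolved in pressurised fluid. All four absorb well at 260 nm, where methanol and formate contribute little. Any solvent effect on absorbance recurs at the same point in calibrants and samples, so calibration absorbs it.

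Is the 2% start itself fragile? It asks the pump for only about 20 µL/min of modifier, and an early peak is more sensitive to re-equilibration and injection solvent than later ones. Caffeine could therefore be less repeatable than the compounds it is meant to correct. That is a risk, but the six replicate injections and resolution measurements will expose it directly. Raising the starting percentage in advance could push caffeine into the solvent front.

What distinguishes tablet extracts from calibrants? Supplements can contain caffeine of their own, which would inflate the denominator, but the unspiked extracts will reveal that. Excipients might absorb beneath a peak, which the placebo addresses. Guanosine is much less soluble than caffeine and could be lost differently during preparation or while standing, but recovery and solution stability test those losses. Adding caffeine before filtration does not guarantee equal filter losses, though an imbalance would again appear in recovery. Polar nucleosides lingering between injections fall under carryover.

Each difference that could plausibly move the ratio is thus either shared with the calibrants or already examined by a scheduled test. An afternoon of preliminary runs would mostly duplicate those tests, with no particular reason to expect a failure.

I would leave the method as drafted and use the afternoon to begin validation.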